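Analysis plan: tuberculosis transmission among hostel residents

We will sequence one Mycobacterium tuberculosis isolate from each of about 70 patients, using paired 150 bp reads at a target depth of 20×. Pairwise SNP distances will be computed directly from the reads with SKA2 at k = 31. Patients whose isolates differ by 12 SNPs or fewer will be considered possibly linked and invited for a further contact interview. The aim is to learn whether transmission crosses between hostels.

Short reads sample a genome unevenly, and each contributes only the k-mers that fit wholly inside it. Mean k-mer coverage is therefore at most depth × (L−k+1)/L, where L is read length. Here that is 20 × 120/150 = 16, and quality filtering lowers it further. SKA2 removes sequencing errors by requiring five observations of a split k-mer, which at this depth also removes real ones.

We expect that default to lose most true SNPs. A pair 24 SNPs apart could appear to differ by about 8 and be falsely linked. Our working minimum count will be 3, which recovers about nine SNPs in ten and rarely adds false ones. Those proportions come from simulated reads, so our own counts will fix the final value.

1. Before building, we will rank isolates by depth and run `ska cov` at k = 31 on the shallowest.
2. We will choose a cutoff below 5, considering both the fitted cutoff and the trough between the error and coverage peaks, which may be more sensitive. A coverage peak above 5 will not count as grounds for keeping the default.
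3. We will build a few isolates twice, once at 5 and once at the candidate value.
4. We will compare distances, missing sites and the split k-mer totals from `ska nk`, judging totals against a genome of about 4.4 million bases.
5. Where totals overshoot, we will look for retained errors or contamination. Where they stay short, we will sequence more deeply or cross-check by mapping. We will adopt the candidate if missing sites fall and totals approach genome size.
6. We will rerun `ska build` on all reads with `--min-count` set to the adopted value, run `ska distance` on that build, and use those distances to select patients for interview.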